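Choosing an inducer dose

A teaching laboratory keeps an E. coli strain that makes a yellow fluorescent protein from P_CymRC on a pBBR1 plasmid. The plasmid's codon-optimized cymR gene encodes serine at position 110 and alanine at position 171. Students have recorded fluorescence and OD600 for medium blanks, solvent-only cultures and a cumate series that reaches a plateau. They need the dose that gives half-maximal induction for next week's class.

Extra leak and a compressed dose range are concerns when this kind of plasmid carries the evolved repressor CymR^AM, with its S110G and A171V substitutions. The class's repressor already has both wild-type residues, so the plasmid can be used as it is.

For each well, calculate (fluorescence − blank fluorescence)/(OD600 − blank OD600). Average the replicates and plot them against cumate concentration. Find the expression level halfway between the solvent-only value and the plateau, and read the corresponding dose from the curve.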